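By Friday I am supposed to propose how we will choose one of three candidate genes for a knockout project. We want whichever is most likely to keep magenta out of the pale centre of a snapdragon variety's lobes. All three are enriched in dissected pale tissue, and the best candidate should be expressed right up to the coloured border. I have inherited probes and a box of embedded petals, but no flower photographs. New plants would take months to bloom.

My ranking depends on locating that border in each section. I could write off the box and sow seed, but even new photographs would leave me matching curved lobes to thin slices. Besides, the border may still be inside these blocks. Snapdragon anthocyanin can withstand the journey into wax, with the loss coming at dewaxing and during the in situ.

So I will first cut and dry a ribbon and look at it unstained. The evidence is only descriptive, and I need to see for myself that the epidermis is magenta, the centre is clear and successive sections match. If that fails, I sow seed and photograph landmarked petals.

Otherwise, no slide gets dewaxed until I have good pictures of all its sections at constant camera settings. I will distribute neighbouring sections among the three probes and their sense controls, then photograph them again after development. Veins will anchor each overlay, with separate landmarks measuring its error.

I will mark borders independently and rank candidates by their offsets across several flowers. Differences within the error count as ties. A lead of a few cells needs confirmation in fresh material, and a mismatch could reflect stage, because colour outlasts transcripts.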